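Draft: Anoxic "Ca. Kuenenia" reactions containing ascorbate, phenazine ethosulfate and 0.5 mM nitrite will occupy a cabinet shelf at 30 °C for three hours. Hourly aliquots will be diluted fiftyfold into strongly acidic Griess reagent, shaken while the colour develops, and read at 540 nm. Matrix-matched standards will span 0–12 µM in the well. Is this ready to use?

Comments: Overrunning the calibration is no concern, since dilution brings nitrite to 10 µM at most.

Agitating a sample that contains enzyme does invite a question, because mixing can affect more than transport. In running Kuenenia assays it has been seen to depress activity, for no established reason. That matters only while the enzyme is turning over, however. Here the shaking follows an acid quench, and mixing is standard practice for even colour development. Proceed as drafted.

1. Transfer each timed aliquot into the reagent.
2. Shake samples and standards for the usual development time.
3. Read at 540 nm and calculate nitrite consumption.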